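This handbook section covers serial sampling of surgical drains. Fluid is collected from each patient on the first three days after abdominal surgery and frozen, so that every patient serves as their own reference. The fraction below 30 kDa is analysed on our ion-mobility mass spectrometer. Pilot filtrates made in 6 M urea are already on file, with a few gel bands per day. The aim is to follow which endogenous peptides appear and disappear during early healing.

1. Re-extract one sample before interpreting the pilot. Urea alone recovers peptides poorly, so a peptide may go unseen on every day despite being present. Neither paired sampling nor ion mobility restores material lost during filtration.

2. Put the additives in before filtering, as this is the decisive step. Combine each of three 100 µL portions with 300 µL of fresh 8 M urea in 10 mM Tris, pH 7.4. Supplement one to 0.05% RapiGest and another to 0.1% trifluoroacetic acid, keeping the third plain to measure the shortfall. Smaller fluid inputs cost identifications.

3. Allow 30 minutes at room temperature. The additives may free peptides from proteins or limit sticking to the membrane, though the mechanism is unproven.

4. Centrifuge at 14,000 g for 30 minutes in buffer-rinsed 30 kDa regenerated cellulose units to remove large proteins. Follow with 100 µL of matching buffer and pool, to collect residual peptides.

5. Silver-stain a 10–20% Tricine gel carrying about 22 µL of each filtrate and 1 µL of unfiltered fluid. Richer supplemented lanes show that extraction restricted the pilot.

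6. Acidify 80 µL of filtrate with 5 µL of 10% formic acid and desalt on StageTips for LC-MS/MS. Omit digestion to preserve the natural peptide ends.

7. Search without enzyme specificity, because many proteases made these peptides. Allow deamidation and methionine oxidation, and use a 1% false discovery rate.

8. Process the whole series in the buffer giving the most unique peptides. Counting proteins can mask a gain, since many peptides share one parent.

9. Divide a preparation between two filters to gauge repeatability, and replicate preparations and injections before reporting a disappearance. Matching lanes can yield quite different lists.

10. Repeat the buffer check for any new fluid. These conditions have limited support, covering identifications of roughly 700–6,400 Da in frozen material, and absolute recovery is unknown.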